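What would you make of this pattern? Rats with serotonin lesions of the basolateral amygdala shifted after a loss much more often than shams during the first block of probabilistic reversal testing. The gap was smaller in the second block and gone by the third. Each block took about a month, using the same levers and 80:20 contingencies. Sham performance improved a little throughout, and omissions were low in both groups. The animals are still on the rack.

My first suspicion is that serotonin fibers have reinnervated the amygdala, which is plausible over three months if the toxin was infused locally, though recovery varies by region. Compensation by surviving terminals or practice on an unchanging task could also close the gap.

- Before taking brains, run a week with harder contingencies, such as 70:30, or new stimuli. A returning deficit would suggest practice had masked it.
- Then measure amygdala serotonin in one hemisphere and transporter fiber density in the other. Restored levels favor regrowth, while persistent depletion favors compensation or practice.
- Add a few newly lesioned rats and shams taken at two weeks to establish the initial depletion, since a normal late assay can't distinguish a recovered lesion from a failed one.

Check too that lesioned rats' lose-shift rates actually fell, separating misleading from genuine losses. The decisive follow-up is a cohort first tested two months after surgery, which separates time from experience.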